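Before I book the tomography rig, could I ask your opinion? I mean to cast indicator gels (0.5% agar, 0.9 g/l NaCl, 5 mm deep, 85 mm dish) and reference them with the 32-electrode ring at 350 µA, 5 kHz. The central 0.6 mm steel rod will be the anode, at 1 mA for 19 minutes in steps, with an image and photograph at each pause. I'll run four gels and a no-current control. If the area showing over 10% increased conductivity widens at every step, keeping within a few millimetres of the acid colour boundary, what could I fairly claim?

Let's follow the charge. We pass 1.14 C, or about 12 µmol of electrons, through roughly 28 mL of gel. Could the energy appear as misleading warmth? With a gel resistance of roughly 1 kΩ, we dissipate about a milliwatt, or a few including the electrode reactions. That warms the centre by tenths of a degree at most. Conductivity rises about 2% per degree, so we would need 5°C to reach the threshold, and heating drops out.

Next we ask what the charge makes. Some produces protons, but steel in chloride also dissolves, and some chlorine may form. Metal ions partly hydrolyse, releasing acid, while chloride migrates inward to balance the charge. Even a few micromoles of acid in several millilitres gives about 1 mM, adding roughly 0.04 S/m to a background near 0.17 S/m. Acid can therefore plausibly supply the signal, although dissolved salts may contribute substantially. That limits chemical attribution without undoing the spatial agreement.

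With a flat no-current control, we could fairly claim that tomography tracks the growing anodic electrolysis zone, matching the indicator's acid boundary within a few millimetres in these gels. We would not yet have a calibrated pH map or evidence of performance in tissue. It is reasonable to book the rig.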